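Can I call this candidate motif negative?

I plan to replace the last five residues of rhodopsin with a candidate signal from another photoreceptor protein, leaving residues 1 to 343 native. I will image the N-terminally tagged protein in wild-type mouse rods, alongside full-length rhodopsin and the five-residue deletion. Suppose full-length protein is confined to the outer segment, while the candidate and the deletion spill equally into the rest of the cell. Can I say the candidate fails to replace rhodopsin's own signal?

Best answer: Patterns like these arise because rhodopsin first leaves the endoplasmic reticulum and is then sorted with the help of its terminal motif. Remove the motif and more protein ends up outside the outer segment. A working replacement should reduce that spillover relative to the deletion.

A negative result becomes misleading when the tail is cut flush with the last transmembrane helix. That removes the neighboring lysine, and in wild-type mouse rods, tailless rhodopsin without it is retained even when its own motif is attached.

Your construct is native through residue 343. The lysine, helix 8 and nearly all of the tail remain in place. The membrane span has its usual flanking charge, and the candidate sits as far from the membrane as the normal signal does. Whether the lysine acts by seating the helix or by providing spacing and context, you have preserved its contribution.

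So yes, use the ordinary reading. With the result you describe, report that the candidate does not substitute for rhodopsin's terminal signal, and move to your next candidate.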